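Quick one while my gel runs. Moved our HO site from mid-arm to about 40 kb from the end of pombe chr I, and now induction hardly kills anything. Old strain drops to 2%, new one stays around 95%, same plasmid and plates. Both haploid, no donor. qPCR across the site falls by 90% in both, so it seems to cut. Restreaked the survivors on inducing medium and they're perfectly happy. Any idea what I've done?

You've probably put the break somewhere the cell can afford it. The last 40 kb of chromosome I holds no essential genes, and the subtelomeres of chromosomes I and II share repeats, so you may have supplied donors without meaning to.

With survival that high, my first bet is that the tip is lost and the broken end degrades inward to a repeat, such as a DUF999 family gene, which recombines with a copy at another end to gain a new telomere. That repeat can be around 20 kb away, so unique sequence at the cut doesn't prevent rescue. Gene conversion or direct telomere addition is also possible. Each removes the HO site, explaining the happy restreaks despite good cutting. Small end-joining mutations are unlikely to rescue 95%.

To confirm it at your end, take about ten survivors plus the uninduced parent, and check the site, any linked marker, distal sequence and intervals tens of kilobases inward by PCR. Check primers against all the subtelomeres first, since other copies can make a lost end look present. Losing only the insert suggests conversion, while loss from the tip inward to a shared repeat suggests a replaced end, so sequence that junction. A NotI pulsed-field gel can help separate those, and a sharp fall in survival in a rad51 deletion would support recombination.

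If you need a lethal break, use a site with essential genes on both sides and no nearby flanking direct repeats. If you need this position, score loss of a distal marker instead of killing. Induce without selecting for it, recover on noninducing plates and replica-plate. Confirm loss by PCR, since subtelomeric markers can be silenced, and check that it tracks cutting by qPCR. Either way, go back to uninduced stock, because those survivors probably can't be cut again.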